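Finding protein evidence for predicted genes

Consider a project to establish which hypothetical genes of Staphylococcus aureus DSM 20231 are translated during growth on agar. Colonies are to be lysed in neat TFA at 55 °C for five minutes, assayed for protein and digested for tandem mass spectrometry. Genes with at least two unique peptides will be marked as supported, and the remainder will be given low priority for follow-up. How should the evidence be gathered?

Change the extraction to bead-beating before collecting any spectra. From agar-grown cells of this strain, TFA delivers only about one peptide identification for every three obtained by bead-beating in SDS, urea or deoxycholate. Translated genes could therefore miss the two-peptide threshold and be set aside through sample preparation alone. The bench checks give no warning, as protein readings are broadly normal and no colonies appear.

Begin with PBS-washed cells amounting to 2 mL at OD600 = 1. Heat them in 500 µL of 2% SDS for 10 minutes at 95 °C, then disrupt them with 0.1 mm silica beads in three 45-second pulses at 6.5 m/s, allowing 90-second intervals. Remove debris for 5 minutes at 10,000 × g and verify killing on plates. Clean up 20 µg of protein on magnetic SP3 beads, reduce, alkylate and digest overnight at 37 °C with 1:50 trypsin. Acidify and desalt before measurement.

Apply the two-peptide rule to these data, and describe genes that miss it as lacking evidence, reserving "supported" for those that pass.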